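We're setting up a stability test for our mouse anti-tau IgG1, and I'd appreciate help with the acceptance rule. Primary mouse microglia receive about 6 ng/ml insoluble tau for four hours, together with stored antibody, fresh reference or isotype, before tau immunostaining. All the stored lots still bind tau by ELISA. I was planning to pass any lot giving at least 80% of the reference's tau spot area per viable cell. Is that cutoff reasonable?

That rule could pass your most damaged lots. Active IgG1 can reduce staining by promoting degradation through Fcγ receptors. A lot that binds tau but has lost Fc function may let it pile up instead.

Calculate 1 − S(lot)/S(isotype), where S is background-corrected spot area per viable cell. Require lowering comparable to the reference across doses and three preparations.

This use is unvalidated, so before setting limits, confirm that your reference lowers staining and that receptor blockade or a matched D265A variant brings it back, possibly above isotype.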